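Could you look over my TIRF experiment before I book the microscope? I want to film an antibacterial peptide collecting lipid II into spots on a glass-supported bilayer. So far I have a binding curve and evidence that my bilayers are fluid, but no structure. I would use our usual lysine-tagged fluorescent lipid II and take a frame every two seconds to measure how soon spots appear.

Spots appear only when the tagged lipid can both bind your peptide and join an assembly. If the peptide engages the pentapeptide stem, dye on the lysine may prevent either step, leaving a featureless movie even though native lipid II clusters. You have no membrane data excluding the stem, so use lipid II with NBD clicked onto the omega end of its undecaprenyl tail. Evidence on dye placement is limited, and tail tags could disturb tail binders. Verify assembly by atomic force microscopy on bilayers with and without 1 mol% unlabelled lipid II.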